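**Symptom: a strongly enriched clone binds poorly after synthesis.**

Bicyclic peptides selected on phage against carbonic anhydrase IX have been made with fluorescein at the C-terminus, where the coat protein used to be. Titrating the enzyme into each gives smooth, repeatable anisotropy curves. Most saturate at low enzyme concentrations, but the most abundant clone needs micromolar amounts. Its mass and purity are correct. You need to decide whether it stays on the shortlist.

**Possible causes.** The peptide may be a weak binder that survived through avidity, or the label may be weakening it. Having carried a coat protein does not make a terminus safe for fluorescein. A dye and linker are chemically different from a protein, and multivalent display may have hidden a cost of attachment. Smooth curves cannot separate these causes, since they describe only the conjugate.

**Remedy.** Keep the clone until you have measured it without the dye.

1. Obtain each hit unlabelled and labelled at each end separately, with short spacers and no other changes. On a small budget, add the unlabelled forms first.
2. Titrate enzyme into about 1 nM of each conjugate. Fit anisotropy to the bound fraction f = [S − √(S² − 4RL)]/(2L), where R is total enzyme, L is total conjugate and S = R + L + Kd. A difference between label positions well beyond replicate scatter suggests interference.
3. Measure the unlabelled peptides by surface plasmon resonance (SPR) or competition. Even the weak conjugate can serve as tracer if you use its own Kd and enough enzyme to bind 50–80% of it.
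4. Fit the full competitive equilibrium, because Ki = IC50/(1 + L/Kd) ignores depletion. Failure to displace another family's tracer may just mean a different binding site.
5. Switch to SPR if competition values bunch near the enzyme concentration, where tight binders become indistinguishable.
6. Rank by unlabelled affinity, and discard the clone only if that is weak too. Choose a tracer within a few-fold of its unlabelled Kd, and remeasure after attaching any new cargo.

**How likely is it?** A label can make a nanomolar binder look micromolar, but the evidence is too thin to say how often, or to favour either terminus. These measurements will settle it for your clone.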